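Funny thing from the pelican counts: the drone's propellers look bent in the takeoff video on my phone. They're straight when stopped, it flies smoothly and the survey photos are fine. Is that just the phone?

Yes, it's just the phone. Its sensor records each frame line by line, and the blades move so far during that scan that they come out curved or even detached. This is called rolling shutter. With straight blades, smooth flight and good survey photos, there's nothing to fix.

The effect is strongest in bright light, when short exposures keep the distorted blades sharp, so it may come and go between videos. Carry on with the counts and your usual preflight check for chips, cracks and loose propellers.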